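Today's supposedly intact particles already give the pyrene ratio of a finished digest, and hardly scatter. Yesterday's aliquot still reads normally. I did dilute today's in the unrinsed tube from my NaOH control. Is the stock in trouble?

Your stock is very probably fine. Leftover NaOH most likely hydrolysed today's dilution, which would explain both the digested pyrene ratio and the lost scattering. Even 10 µL of 1 M NaOH in 1 mL gives 10 mM base, or about pH 12 without buffer.

Check the suspect sample with pH paper, then make a new dilution from the stock in a new tube with fresh buffer. Read it in a clean cuvette next to yesterday's aliquot.

- If the new dilution reads normally, discard the bad one and carry on. Neutralising it won't rebuild the polymer.
- If it scatters weakly but has a normal ratio, gently resuspend the stock and check your dilution.
- If it also looks digested, check the stock's pH and run DLS, as a shared tip could have carried base or enzyme back. Remake the stock only if those results show it has changed.

An alkaline reading would confirm the carryover, though a neutral one doesn't exclude it, because hydrolysis consumes base. Any old digest left in the tube would also have pushed the ratio the same way.

Rinse the cuvette that held today's sample thoroughly before reusing it, and keep a separate, marked tube for the NaOH control.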